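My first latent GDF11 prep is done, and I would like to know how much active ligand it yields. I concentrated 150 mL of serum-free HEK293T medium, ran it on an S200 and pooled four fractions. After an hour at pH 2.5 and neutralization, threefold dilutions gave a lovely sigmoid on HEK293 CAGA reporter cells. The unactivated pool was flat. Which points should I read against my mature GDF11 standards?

Use points below saturation, but rerun them with partner wells containing 100 nM GASP1. It selectively blocks GDF11 and GDF8, whereas your cells also answer to TGFβ and activins. An S200 pool contains host proteins, and a latent one could produce both your flat control and your sigmoid.

Read each pair off the GDF11 curve, calling the concentration without GASP1 A and the one with it B. Report (A − B) × dilution as GASP1-sensitive GDF11 equivalents. Subtracting raw light units fails because the response is nonlinear. Make sure GASP1 abolishes a comparable standard dose and that different dilutions give the same answer.

Next, process 150 mL of empty-vector medium identically, down to those four fractions and the acid step. Its activity should be near B, and GDF11 spiked into it should be recovered. Acid-treated buffer will reveal pH effects. Most of your signal may well be specific, but dominant background calls for more purification.

For independent confirmation, put unactivated pool on reporters transfected yesterday with TLL2, its activating protease. Include mock, GASP1 and protease-free wells, and allow for a different activation efficiency.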